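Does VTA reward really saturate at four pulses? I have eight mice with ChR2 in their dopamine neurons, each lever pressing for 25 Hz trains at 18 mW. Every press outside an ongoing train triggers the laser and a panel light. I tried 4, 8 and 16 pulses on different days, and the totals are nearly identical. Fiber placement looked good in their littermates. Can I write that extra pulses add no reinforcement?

Not yet, because what saturated may be pressing speed. A weak train can keep a mouse going flat out when the next is instantly available. Adding a 1 s lockout from train offset can reveal which trains sustain responding across a pause.

Turn off the panel light, since cues can maintain pressing. With one pulse count per session, run 10-minute blocks at 0, 1, 3, 10 and 0 s, the last as a fatigue check. Log unrewarded presses during trains and lockouts separately. Square-root transform presses from each block's final five minutes and test the within-mouse interaction of pulse count and lockout. Make sure any difference isn't solely pressing during stimulation.

Labs get different results, so pilot this. Three seconds can suppress mice for all three trains, whereas rats can learn to work on 20 s intervals. Go slightly longer if nothing drops and shorter if everything does. You could also try random ratios of 5–10, which can separate frequencies in rats but are unproven for pulse counts.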